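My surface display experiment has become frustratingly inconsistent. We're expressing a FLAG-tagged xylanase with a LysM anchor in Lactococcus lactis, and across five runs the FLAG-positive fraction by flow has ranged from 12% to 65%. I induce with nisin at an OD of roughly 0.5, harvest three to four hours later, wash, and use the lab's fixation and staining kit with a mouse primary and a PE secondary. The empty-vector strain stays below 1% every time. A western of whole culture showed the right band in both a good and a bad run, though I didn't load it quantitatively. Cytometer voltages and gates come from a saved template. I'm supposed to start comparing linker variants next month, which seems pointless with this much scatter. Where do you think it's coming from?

My best bet is induction and harvest timing, followed by sample processing.

1. Nisin response and LysM binding both depend on growth phase. Induce at OD 0.45 to 0.55 with single-use frozen nisin aliquots, and harvest at exactly three hours.
2. The kit may mask FLAG or permeabilize cells, exposing internal protein. Stain live cells on ice in PBS with 1% BSA, keeping cell numbers and antibody amounts constant.
3. A dim population straddling your gate exaggerates small shifts. Overlay your five histograms and compare median fluorescence.

To separate these, induce three cultures and stain each in duplicate, both live and with the kit. Differences between cultures implicate induction, while scatter between duplicates implicates staining. If variation persists, normalize each linker variant to your current construct run the same day.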